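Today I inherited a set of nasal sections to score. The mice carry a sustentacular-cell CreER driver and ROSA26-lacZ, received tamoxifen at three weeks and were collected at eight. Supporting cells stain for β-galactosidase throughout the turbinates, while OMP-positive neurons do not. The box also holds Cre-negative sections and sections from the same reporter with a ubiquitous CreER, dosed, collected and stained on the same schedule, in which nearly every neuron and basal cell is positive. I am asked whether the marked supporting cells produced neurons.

A cell stains in this experiment when the reporter recombined in it or an ancestor and is still expressed at collection. Blank neurons beside stained neighbours can therefore reflect either ancestry or a reporter's limitations. I would worry if the reporter were untested in these neurons. CAG-CAT-EGFP, for instance, can miss receptor neurons that ROSA26-lacZ reveals under the same P0-Cre driver.

Here, though, the ubiquitous CreER sections answer both questions. This reporter recombines after tamoxifen at three weeks, and neurons display it at eight under our staining conditions. Supporting cells plainly recombined with our own driver, so any neuronal daughters would have inherited a working label. Reporter performance is not consistent across labs, which makes these local slides the right thing to check as I score. I need no further cross.

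I will set thresholds on the Cre-negative tissue, sample widely and divide labelled OMP-positive cells by all OMP-positive cells in each animal. If the pattern holds, I will report no detectable neuronal contribution from the marked supporting cells over those five weeks.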